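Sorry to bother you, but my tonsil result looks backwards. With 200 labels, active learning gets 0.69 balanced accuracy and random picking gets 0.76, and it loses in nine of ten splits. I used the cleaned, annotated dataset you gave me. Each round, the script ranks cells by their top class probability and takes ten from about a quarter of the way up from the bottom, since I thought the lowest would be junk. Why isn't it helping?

The likeliest cause is picking a quarter of the way up. It sounds like a safe compromise, but it can do worse than random, probably because it skips the rare types and boundary cases at the bottom while also losing random picking's broad coverage. Your data are already cleaned, so there is little reason to avoid those cells. Losing nine of ten splits is unlikely to be chance.

I would work through these in order:

1. Take the ten lowest-confidence cells instead. Rerun the same splits and starting labels, comparing this with your current rule and random picking. If it catches up with or beats random, the selection rule was the problem.
2. Check for redundant batches. Ten cells with adjacent ranks may come from the same abundant B cell population, while balanced accuracy weights every type equally. If so, cluster the least confident 100 to 200 cells into ten groups and take one from each.
3. Check the starting set. A model can be confidently wrong about types it has never seen, so begin with two or three cells per cluster, counted within your 200.

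Label counts and recall per class will show quickly which types are being missed. Before the full rerun, print the selected probabilities to confirm the sort direction, and inspect the bottom 20 cells to see whether any really are junk. Reject any that are individually, and keep selecting from the bottom.

If random still wins, sample evenly across clusters, which is a sound choice at this budget.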